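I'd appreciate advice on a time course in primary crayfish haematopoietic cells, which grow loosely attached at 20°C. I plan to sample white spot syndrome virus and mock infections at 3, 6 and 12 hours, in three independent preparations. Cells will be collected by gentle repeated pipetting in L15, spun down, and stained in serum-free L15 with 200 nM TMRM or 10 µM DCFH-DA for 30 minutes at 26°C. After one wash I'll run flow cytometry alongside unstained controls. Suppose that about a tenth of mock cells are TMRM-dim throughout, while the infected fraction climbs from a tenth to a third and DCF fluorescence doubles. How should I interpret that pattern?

Let's follow one cell from the well to the laser. It has spent hours at 20°C, with or without virus, when we pipette it loose and spin it down. Could that tear its membrane and make it TMRM-dim? It could, but a loosely attached cell needs little force to lift, and the mock cells show that handling and background death together leave only about a tenth dim. To explain the rise, handling would have to damage roughly another quarter of the otherwise bright cells, only in infected wells and increasingly with time. Infection might make them more fragile, but that much rupture from gentle pipetting is unlikely. Ruptured cells also lose esterase activity and leak DCF, which would tend to lower that signal.

Next, our cell spends half an hour in familiar L15, without serum and six degrees warmer. Its metabolism speeds up somewhat, which may raise dye oxidation, but this is a mild, brief change for a crayfish cell. Mock cells experience it too, and it is too short to advance the infection much.

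Meanwhile, TMRM accumulates in its polarised mitochondria. At 200 nM there may be some self-quenching, but that would tend to hide modest depolarisation. After the wash, dye slowly leaks out, so we should read samples promptly with matched waits. A short queue is unlikely to create a growing dim subset only in infected samples.

The cell we measure should therefore still reflect its state in the well. We can read the pattern as infection causing progressive loss of mitochondrial membrane potential in a subset of cells, alongside increased oxidant activity. A compatible viability dye will show how many dim cells remain intact, and an FCCP control will define the depolarised gate. DCF doesn't identify the oxidant, and these separate stains don't establish that both changes occur in the same cells or that one causes the other.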